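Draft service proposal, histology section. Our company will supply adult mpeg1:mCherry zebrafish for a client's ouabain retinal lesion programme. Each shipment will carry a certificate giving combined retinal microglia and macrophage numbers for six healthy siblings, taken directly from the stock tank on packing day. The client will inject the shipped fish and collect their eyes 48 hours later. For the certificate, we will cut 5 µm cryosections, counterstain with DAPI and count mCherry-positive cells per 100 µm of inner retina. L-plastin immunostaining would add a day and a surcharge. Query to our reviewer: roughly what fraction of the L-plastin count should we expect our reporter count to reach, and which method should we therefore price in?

Start with which cells end up on the slide. The certificate fish go straight from the stock tank to histology, so they never experience shipping or ouabain. Their retinal immune cells are mostly resident microglia, with some macrophages, and both normally express the mpeg1 reporter. L-plastin marks leukocytes more broadly, so the two counts separate mainly when other leukocytes are present or the reporter is weak.

That could matter in the client's eyes at 48 hours, when injury has recruited new cells and changed the state of the residents. However, those eyes are not being certified. A healthy retina contains few neutrophils or lymphocytes, so there is little extra for L-plastin to find. For the same reason, although mpeg1 can label some lymphocytes elsewhere in adult fish, they should add little here. Neither marker separates microglia from macrophages, but the certificate asks only for their combined number.

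Next, follow the fluorescent protein through processing. With ordinary formaldehyde fixation, mCherry stays in the cell and generally remains fluorescent through sucrose, freezing and a brief DAPI stain. There is no paraffin processing to destroy it. A 5 µm section cuts branched cells into fragments, but counting labelled bodies with a DAPI nucleus deals with that, and antibody staining would face the same geometry. The strongest autofluorescence lies around the photoreceptors and pigment epithelium, outside the region you count.

Finally, transgenes can become silenced, but nothing stated suggests that in this stock. An antibody might reveal an occasional dim cell, though that gain is probably smaller than the variation among six fish and would not justify an extra day on every shipment.

Expect the reporter count to reach roughly 90 to 100 percent of the L-plastin count in these healthy retinas. That is a reasoned estimate, but I am fairly confident in it. Price in the mCherry and DAPI method as drafted, without the L-plastin surcharge.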